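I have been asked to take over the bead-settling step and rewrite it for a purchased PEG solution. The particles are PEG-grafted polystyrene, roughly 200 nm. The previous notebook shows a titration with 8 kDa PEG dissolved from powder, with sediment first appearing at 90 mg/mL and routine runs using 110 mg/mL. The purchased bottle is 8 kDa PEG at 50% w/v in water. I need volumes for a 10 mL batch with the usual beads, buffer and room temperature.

A threshold like this comes from raising the free polymer concentration until the attraction between beads is strong enough to make them separate. It therefore belongs to a particular chain length, coating and particle loading. Had the notebook value come from 100 kDa PEG, I would distrust simple scaling to 8 kDa and allow something like 40–50 times the mass concentration. But the titration already used 8 kDa, so the large short-chain requirement is built into my number. I only need an ordinary dilution.

The bottle holds 500 mg/mL. For 110 mg/mL in 10 mL, I need 110 × 10 / 500 = 2.2 mL. The other 7.8 mL will be beads and buffer, adjusted to keep their final concentrations as before. I will dispense the viscous stock with a positive-displacement pipette and mix thoroughly.

I will run the first batch near 20 °C beside a tube without polymer. I expect prompt separation and a sediment that redisperses when diluted. If I see both, the volumes can go into the protocol.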